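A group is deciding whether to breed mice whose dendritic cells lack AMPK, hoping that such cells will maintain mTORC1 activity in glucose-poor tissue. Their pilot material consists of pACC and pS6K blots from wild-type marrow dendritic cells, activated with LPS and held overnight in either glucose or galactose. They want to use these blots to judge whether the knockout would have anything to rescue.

Respiration rises when these cells receive galactose, leaving AMPK idle and mTORC1 uninhibited. The consequence follows from defining the signal available for rescue:

Recoverable signal = pS6K in 10 mM glucose − pS6K under deprivation.

If galactose stands for deprivation, the terms are nearly equal, and the knockout appears pointless. The second term drops when glucose is withdrawn without a replacement fuel.

Hence the pilot should be repeated at 2 mM glucose and below, free of other sugars. Reduced pS6K alongside elevated pACC in living cells would identify a loss that deleting AMPK might reverse.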